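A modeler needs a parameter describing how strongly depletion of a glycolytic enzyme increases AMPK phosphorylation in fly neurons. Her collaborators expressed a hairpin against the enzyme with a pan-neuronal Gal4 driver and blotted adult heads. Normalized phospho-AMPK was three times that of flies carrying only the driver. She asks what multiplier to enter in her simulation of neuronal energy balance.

Let B be the driver-only signal, H the factor contributed by expressing a hairpin, and G the factor contributed by depleting the enzyme. Assuming they multiply, the knockdown signal is K = BHG. Her ratio is therefore K/B = HG. Since H can be roughly two to three, G might be only 1 to 1.5.

A matched, driven hairpin without a fly target gives N = BH, so G = K/N. Because H is poorly characterized, her collaborators must measure N alongside K, with shared rearing and gels. She should enter K/N and carry its confidence interval through the simulation.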